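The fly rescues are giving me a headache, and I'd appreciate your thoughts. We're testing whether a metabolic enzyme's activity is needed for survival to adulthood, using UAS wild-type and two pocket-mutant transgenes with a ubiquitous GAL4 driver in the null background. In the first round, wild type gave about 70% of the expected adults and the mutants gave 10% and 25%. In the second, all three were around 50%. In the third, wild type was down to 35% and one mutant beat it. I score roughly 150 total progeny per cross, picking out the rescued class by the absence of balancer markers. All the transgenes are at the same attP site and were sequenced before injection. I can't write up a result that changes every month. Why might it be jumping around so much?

My best bet is counting noise, compounded by culture conditions. Depending on your cross, 150 progeny means only about 20 to 50 expected rescues. With 25 expected, 50% rescue is about 12 flies, and chance alone gives roughly 25 to 75%.

- Test sampling first by putting binomial confidence intervals on the raw counts. If each genotype's rounds overlap broadly, you mainly need more flies.
- Crowding, food and temperature affect weak larvae, and temperature also changes GAL4 activity. Run all genotypes together at 25 °C on one food batch, with equal parent numbers and 24-hour lays.
- Rescued flies often emerge late, so count daily until the vials are exhausted.
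- Nonvirgin mothers, misread markers or stock breakdown can create false rescues. Include driver-only and UAS-only null controls, and PCR-genotype some survivors.

Next time, score about 1,000 progeny per genotype, blind, across at least six independent crosses. Analyze the counts by logistic regression, allowing for variation between crosses, and don't rank the mutants until then.

If wild type still swings, select null first-instar larvae using fluorescent balancers and rear 40 per vial, which removes sibling competition and measures survival directly. Before attributing a difference to catalysis, check by western blot that the mutant proteins are equally abundant.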